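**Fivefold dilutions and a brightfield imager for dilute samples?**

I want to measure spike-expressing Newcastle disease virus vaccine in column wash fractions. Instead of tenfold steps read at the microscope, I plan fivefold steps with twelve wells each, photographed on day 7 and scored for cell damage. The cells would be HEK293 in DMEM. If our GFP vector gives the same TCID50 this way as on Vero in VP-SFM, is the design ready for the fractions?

**Best answer**

No. The GFP vector gives similar titers in those two cultures by day 7, but the spike vector reads lower on HEK293 in DMEM. Your trial would therefore approve an assay that underestimates the vaccine. Extra wells and finer dilutions improve precision without removing that bias, and your photographs still depend on visible damage.

Keep the fivefold steps, but use adherent Vero in VP-SFM with 1 µg/mL trypsin. Set up your image scoring with the spike construct and uninfected controls, then read the fractions on days 4 and 7.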